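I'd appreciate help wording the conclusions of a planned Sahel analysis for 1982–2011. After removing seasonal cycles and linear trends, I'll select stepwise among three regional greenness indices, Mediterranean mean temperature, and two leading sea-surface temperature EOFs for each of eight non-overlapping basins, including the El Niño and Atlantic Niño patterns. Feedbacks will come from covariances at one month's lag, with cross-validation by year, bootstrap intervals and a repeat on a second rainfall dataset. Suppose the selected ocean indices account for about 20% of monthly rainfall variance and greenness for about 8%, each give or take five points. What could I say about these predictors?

The obvious reading is that the selected ocean indices account for more rainfall variance than greenness does, with both leaving most monthly variability unexplained. Having 17 ocean candidates against three would inflate an in-sample comparison, but your cross-validation handles that, so long as selection is repeated within folds and you quote the held-out figures.

Keeping only two EOFs per basin could miss a temperature pattern that matters for rainfall, since EOFs are ranked by temperature variance. That would matter if you claimed to have measured the oceans' entire influence. Your claim concerns these predictors, however, and an omitted pattern does not change how well they perform. The set also covers the main expected drivers, including El Niño, the Atlantic Niño and the Mediterranean. Any useful pattern left out would tend to raise the ocean figure and strengthen the ordering.

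The straightforward reading holds, and you could write: "Over 1982–2011, the selected sea-surface temperature indices accounted for about 20% (roughly 15–25%) of the variance in deseasonalized, detrended monthly Sahel rainfall, compared with about 8% (roughly 3–13%) for regional greenness, based on feedbacks estimated at one month's lag." Add the bootstrap interval for the difference and the result from the second dataset, and keep the percentages separate, since greenness can carry some ocean signal. The ocean indices are the stronger predictors, and greenness has a smaller but detectable association.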